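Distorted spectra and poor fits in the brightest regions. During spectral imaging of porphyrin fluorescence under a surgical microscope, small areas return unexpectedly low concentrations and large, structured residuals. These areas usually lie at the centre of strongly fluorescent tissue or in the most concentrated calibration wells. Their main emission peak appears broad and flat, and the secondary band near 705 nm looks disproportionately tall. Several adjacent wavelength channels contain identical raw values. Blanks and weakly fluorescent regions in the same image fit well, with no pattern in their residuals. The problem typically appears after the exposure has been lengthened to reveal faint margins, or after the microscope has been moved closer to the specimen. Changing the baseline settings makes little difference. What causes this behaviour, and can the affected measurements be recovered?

This is detector saturation. The channels around 635 nm have reached the maximum value that the camera can record, which is why they contain identical raw counts. The weaker 705 nm band remains in range and therefore looks too tall. The fit cannot match the clipped shape, so it underestimates concentration and leaves structured residuals. Longer exposures and shorter working distances both deliver more light to the sensor, and baseline settings cannot restore the missing counts.

To confirm it, inspect the data before dark subtraction or response correction. The plateau will usually sit at or near the digital limit, such as 4095 for a 12-bit camera. Then repeat the measurement at a quarter of the exposure, shortening further if necessary. The normal peak shape should return.

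The clipped values themselves are lost, but concentration can often be estimated from the remaining channels. Exclude every channel above the camera's linear range and refit with fixed reference spectra, so that the peak's flanks and the 705 nm band set the amplitude. Test this by removing the same channels from bright, unsaturated spectra and comparing the results. Flag recovered values as estimates, since photoproducts and background have more influence without the main peak. Where too few channels survive, or charge has spilled into neighbouring pixels, mask the area or report a lower bound. Remeasure any saturated calibration wells and recalculate everything that depended on them, because a clipped standard also biases results from unsaturated tissue.

For future acquisitions, keep the brightest raw channel below about 80% of full scale, and recheck whenever the microscope moves. To retain faint margins, take a short exposure followed by one four to ten times longer. Subtract a matching dark from each, divide by exposure time and use the short measurement wherever the long one saturates. Averaging several short exposures also works, at the cost of extra read noise. Flag saturation before any software binning, which can hide clipped pixels.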